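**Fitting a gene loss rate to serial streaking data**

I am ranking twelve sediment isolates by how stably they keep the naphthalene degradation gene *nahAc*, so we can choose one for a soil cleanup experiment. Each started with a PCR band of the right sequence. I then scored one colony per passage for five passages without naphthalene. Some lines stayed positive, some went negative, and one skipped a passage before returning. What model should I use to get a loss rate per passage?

**Best answer**

Hold off on the model until you know which lines had the gene to begin with. Trace template, a thousand to millions of times scarcer than in a carrier, can give the right sequence and stay detectable for five passages. As it drifts across the detection limit, it imitates loss and recovery. Even your always-positive lines could be noncarriers.

1. Return to the earliest purified stock of each isolate and extract DNA.
2. Set up replicate qPCRs for *nahAc* and a single-copy chromosomal gene such as *rpoD*. Load equal DNA amounts, and include a verified carrier, a noncarrier and an extraction blank.
3. Confirm specific products from the melting curves. For each assay, regress Cq on log10 template across a dilution series and calculate E = 10^(−1/slope).
4. Subtract the isolate's Cq from the carrier's to get ΔCq for each gene. Calculate R = E_nahAc^ΔCq_nahAc / E_rpoD^ΔCq_rpoD. If you lack a carrier, use quantified standards to obtain target copies per reference copy.
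5. Plot log R and look for clusters. This is the deciding step. R near 1 supports carriage, although plasmid copy number can shift it. R around 0.001 or less, roughly ten or more cycles late, is a trace signal. Between those levels, test several individual colonies for mixture or real loss.
6. Repeat the measurement across about five passages. Stable carriers hold their level, whereas traces fluctuate far below it or disappear.
7. Sequence the genomes of your preferred strain, a representative low isolate and any ambiguous ones. Look for recognizable flanks and depth comparable to or above the chromosome's. Search raw reads in case a plasmid failed to assemble.

Estimate loss only for lines that began at carrier level. The numerical boundaries have not been validated across genes, which is why step 7 matters. Low abundance also cannot tell you whether the source is free DNA, rare carrier cells or contamination in the lab.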